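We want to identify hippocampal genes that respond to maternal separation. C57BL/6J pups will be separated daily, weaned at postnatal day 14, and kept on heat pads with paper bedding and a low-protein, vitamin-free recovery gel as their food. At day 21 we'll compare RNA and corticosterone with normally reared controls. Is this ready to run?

**Best answer:** Your treated group gets a narrow diet at an age when it should be growing fast. Having calories doesn't mean having everything needed, and the resulting strain gets blamed on the treatment. Ammonia-oxidising microbes, for instance, can stop multiplying amid ample fuel, probably because their protective pyruvate has run out. With gel as the fuel, your list of separation genes could include responses to poor nutrition.

Change the food first. These gels alone lower weight and raise corticosterone, possibly through malnutrition, while moistened complete chow leaves both near control levels. Use chow, and add unseparated pups weaned onto it at day 14. Expect little or no resting corticosterone rise, and don't use one as your test of whether separation worked.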